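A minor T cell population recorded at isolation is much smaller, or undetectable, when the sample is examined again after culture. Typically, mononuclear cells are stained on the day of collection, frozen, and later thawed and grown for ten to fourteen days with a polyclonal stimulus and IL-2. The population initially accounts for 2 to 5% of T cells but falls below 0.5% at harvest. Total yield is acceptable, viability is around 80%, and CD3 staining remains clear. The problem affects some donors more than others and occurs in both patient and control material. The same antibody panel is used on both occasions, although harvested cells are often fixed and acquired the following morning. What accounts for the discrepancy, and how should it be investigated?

The population is most likely being outgrown or dying during expansion. Polyclonal stimulation does not preserve proportions, and MAIT, gamma delta and terminally differentiated cells often fare poorly, to a degree that varies by donor. Alternatively, the cells remain but activation has changed their markers, fixation has damaged the staining, or freezing has selectively removed them.

Investigate with two or three affected donors:

1. Split one stained harvest, acquiring half immediately and half after overnight fixation. If only the fixed half loses the population, acquire unfixed, or fix briefly, wash and store cold and dark.
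2. Compare fresh, newly thawed and overnight-rested cells with a viability dye. Recovery after resting indicates temporary marker loss, typical of CD62L. Persistent loss favors working fresh.
3. Count the subset on days 0, 3, 7 and 14, collecting at least 100,000 T cells. Stable or rising absolute numbers with a falling percentage indicate overgrowth.
4. If numbers fall, sort the subset and culture it separately to distinguish death from marker change. CD45RA, CCR7 and CD27 are unreliable identifiers after activation, whereas TCR sequences remain traceable.

If culture is responsible, shorten it or enrich the subset first and give it a suitable stimulus. Report its frequency from uncultured cells, since a good total yield says little about what was retained.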